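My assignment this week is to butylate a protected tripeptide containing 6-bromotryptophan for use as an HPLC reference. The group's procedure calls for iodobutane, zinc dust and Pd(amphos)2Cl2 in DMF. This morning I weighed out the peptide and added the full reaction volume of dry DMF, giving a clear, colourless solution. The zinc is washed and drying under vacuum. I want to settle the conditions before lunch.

I would expect trouble with a hydrophobic peptide that dissolves poorly in DMF. Those tend to stall and debrominate, and they call for a DMF-rich mixture with DMSO. Mine is already fully dissolved at working concentration, so I will stay with neat DMF. After degassing, I will add the solution to zinc (4.4 equivalents), catalyst (10 mol%) and iodobutane (four equivalents) under argon. It can stir vigorously at 40 °C for 24–48 hours, followed by the usual LC-MS check of product, bromide and debrominated peptide, and then HPLC purification.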